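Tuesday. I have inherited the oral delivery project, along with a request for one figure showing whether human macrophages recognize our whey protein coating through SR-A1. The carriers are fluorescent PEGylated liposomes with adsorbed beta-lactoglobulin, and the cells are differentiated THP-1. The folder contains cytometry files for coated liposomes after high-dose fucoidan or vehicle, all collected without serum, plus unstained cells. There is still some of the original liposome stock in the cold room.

These readings arise from all uptake routes added together, so the treated wells reflect whatever fucoidan blocks plus whatever it stimulates. In serum-free RAW 264.7 cells, saturating fucoidan stimulates uptake of bare polymersomes. I don't know whether that extends to THP-1 cells and liposomes, and these files cannot tell me. If it does, real inhibition could look like nothing.

I therefore need the uncoated stock. I'll run it alongside coated liposomes on rinsed, serum-free cells, with vehicle and fucoidan doses up to saturation. After subtracting treatment-matched cell backgrounds, I'll take the fucoidan-to-vehicle ratio of medians within each biological repeat and test the coating-by-treatment interaction on the log scale.

If uncoated uptake goes up, I'll read a coated drop as support for recognition, no change as possibly masked blockade, and a similar gain as no evidence. I can't borrow a correction factor.

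I also need viability, surface SR-A1, protein folding and zeta potential measurements. The figure won't name the receptor until a knockdown agrees.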